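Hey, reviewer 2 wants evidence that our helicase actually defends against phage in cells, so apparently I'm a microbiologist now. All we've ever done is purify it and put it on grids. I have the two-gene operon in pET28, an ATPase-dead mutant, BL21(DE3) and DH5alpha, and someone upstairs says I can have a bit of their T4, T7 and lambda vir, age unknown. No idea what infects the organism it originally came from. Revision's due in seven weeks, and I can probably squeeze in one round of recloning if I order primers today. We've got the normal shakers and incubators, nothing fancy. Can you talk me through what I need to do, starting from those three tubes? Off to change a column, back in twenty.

You need plaque counts comparing wild type, ATPase-dead and empty vector. Order primers today to move both operons into pBAD, and borrow MG1655. DH5alpha can't drive pET expression, and T7 infection interferes with that promoter.

1. This week, revive the phages. Mix 100 µl of overnight DH5alpha with 4 ml of 0.5% LB agar at 50°C, containing 10 mM MgSO4. Pour onto LB plates, spot 5 µl of tenfold phage dilutions and incubate at 37°C. Check T7 after four hours and the others next morning.
2. Pick one plaque each into 10 ml of early log DH5alpha, shake until lysed, spin, filter and refrigerate. Aim for at least 10^8 PFU/ml.
3. While cloning, pilot the spot assay in BL21(DE3) with 0 and 25 µM IPTG.
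4. In weeks three and four, test the MG1655 constructs with 0.02% and 0.2% arabinose, at 25°C and 37°C.
5. Repeat the best condition with three independent cultures. A tenfold drop that disappears in the mutant is convincing, especially with a blot showing equal expression.

By week five, measure yield in liquid for any phage that looks weak or negative, since plaques can still form when each infection makes fewer progeny. Infect induced, equally growing log cultures with one phage per thousand cells. Spin and filter samples at one, two and three hours, titer on DH5alpha, and compare once the empty vector titer has risen a hundredfold but before it plateaus.

Three phages could easily miss a real defense, so request a wider panel now, such as the BASEL collection. If both assays are negative throughout, report that and soften the claim. Ask your upstairs donor to watch your first pour.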